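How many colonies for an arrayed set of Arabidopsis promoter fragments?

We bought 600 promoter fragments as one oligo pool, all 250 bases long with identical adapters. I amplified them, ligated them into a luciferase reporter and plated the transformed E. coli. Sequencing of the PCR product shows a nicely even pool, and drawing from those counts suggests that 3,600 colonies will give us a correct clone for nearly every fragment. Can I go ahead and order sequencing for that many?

Best answer: Sequence what grew on your plates first. Ligation, transformation and plating can badly skew even inserts of identical length, so your estimate is a best case. It could be high by roughly 10 to 45 percentage points. Evidence for that range is thin, and some pools clone evenly, but allow for getting only half your promoters until you have checked.

Scrape representative plates holding far more than 3,600 independent colonies, keeping others from that transformation for picking. Sequence the scraped plasmids with minimal amplification to get each promoter's frequency, p. Sequence a few dozen individual clones to estimate u, the fraction of picks that are pure and readable, and q, the fraction of those that are perfect.

Expected recovery after N picks is the average of 1 − (1 − u·p·q)^N over all 600 promoters, counting undetected ones as zero. Size your order from that curve. If it levels off too low, reclone independently or reorder the missing promoters as a small pool. Extra picking barely recovers fragments that cloning has depleted.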